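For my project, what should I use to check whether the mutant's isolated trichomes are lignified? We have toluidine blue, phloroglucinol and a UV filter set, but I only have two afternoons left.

Use phloroglucinol, with UV as supporting evidence. It is the most specific of the three, whereas toluidine blue penetrates intact trichomes poorly and its colours are easy to overinterpret.

For the first afternoon:

- Prepare mutant and wild-type trichomes, plus hand sections of mature stem as a positive control.
- Soak them in 70% ethanol for 30 minutes to remove chlorophyll and soluble phenolics. Crush a few so reagent can get past the cuticle.
- Photograph unstained aliquots in water under UV at one fixed exposure, looking for blue wall fluorescence.
- In the hood, freshly mix two parts 3% phloroglucinol in ethanol with one part concentrated HCl. Add a drop, apply a coverslip and photograph within 5 to 10 minutes, before it fades. Keep the acid off the objectives.

Pink to red walls indicate lignin. Fluorescence alone is inconclusive, because cuticle and other wall phenolics also glow. If the stem xylem doesn't turn red, remake the reagent. If xylem is red but even broken trichomes stay colourless, report "no lignin detected by phloroglucinol", since small amounts can be missed.

Use the second afternoon to repeat with separate plants, scoring about 50 trichomes per genotype with the labels hidden. Record bases and branches separately, as a small patch of staining is easy to overlook.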